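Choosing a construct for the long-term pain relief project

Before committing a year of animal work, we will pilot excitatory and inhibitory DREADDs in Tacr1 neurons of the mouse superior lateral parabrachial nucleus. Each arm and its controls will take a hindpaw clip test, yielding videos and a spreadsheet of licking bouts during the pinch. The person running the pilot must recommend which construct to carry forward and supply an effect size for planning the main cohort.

The spreadsheet will hold only licking bouts during the pinch, and for these neurons that number falls with either construct. Silencing nearly eliminates licking and shaking. Activation cuts bouts while almost doubling shaking and prolonging licking for minutes after release. Choosing by bouts could commit the project to a treatment that heightens the response.

1. Match clip experience across groups, and counterbalance treatment order in reused mice. Earlier exposure may influence behavior.
2. Record a baseline after dosing. This reveals any licking or shaking caused by treatment alone.
3. Leave the clip on for 60 seconds, with 70 as the absolute limit, to standardize the stimulus and protect the paw.
4. Continue recording for a set interval that outlasts control recovery, initially five minutes. Without this footage you will miss the lingering licking. Repeat any test whose video stops at release.
5. Score each period blind for shaking seconds, licking seconds, licking bouts, escape attempts and freezing. Give shaking particular attention, since it separates activation from silencing. Where bouts drop and licking seconds do not, present both.
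6. Set aside any arm in which less licking during the pinch comes with more shaking or more licking afterward. Its lick count is misleading. This does not show why, as greater pain and a changed defensive strategy both remain possible.
7. Examine such an arm with 10% mustard oil on the hindpaw, where licking follows the direction of the manipulation, and use an open field to assess arousal. Do not clear it on a null result with 2% formalin, since activation leaves that licking unchanged.
8. Advance a construct only when licking and shaking both decline, the mice move normally, and escape, freezing and later licking show no increase. Expect the inhibitory arm to be the candidate, and size the main cohort from its data once it passes.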